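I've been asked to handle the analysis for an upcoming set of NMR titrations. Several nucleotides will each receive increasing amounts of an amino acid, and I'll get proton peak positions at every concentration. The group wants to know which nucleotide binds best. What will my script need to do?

Most people would fit the cleanest peak and sort. But with glycine, switching AMP protons can overturn the order, so I'll fit them all individually first. If they're consistent, or only the small or straightish shifts wander, I'll sort on one Kd fitted across each molecule's protons and print their spread. That's dependable for proteins, though unproven for these mixtures. Big, saturating shifts that disagree get separate entries. Then I'll rerun without each proton, calling a lead real only when it beats its error and holds in every rerun that retains a well-constrained curve.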